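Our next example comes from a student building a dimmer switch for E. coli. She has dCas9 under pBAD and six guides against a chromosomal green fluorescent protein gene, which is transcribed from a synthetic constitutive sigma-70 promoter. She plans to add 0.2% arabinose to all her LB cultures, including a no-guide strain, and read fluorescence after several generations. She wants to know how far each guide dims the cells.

Should that arabinose worry us? It would if she were targeting a catabolite-sensitive gene such as native gusA. There the sugar itself lowers expression and hides differences between guides, so you start uninduced and let leaky dCas9 work. But look at what drives her reporter. That constitutive promoter is not under catabolite control, so her signal keeps its range and her plan is sound. She should induce with 0.2%, subtract background, normalize fluorescence to OD600, and divide the no-guide value by the value for each guide.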